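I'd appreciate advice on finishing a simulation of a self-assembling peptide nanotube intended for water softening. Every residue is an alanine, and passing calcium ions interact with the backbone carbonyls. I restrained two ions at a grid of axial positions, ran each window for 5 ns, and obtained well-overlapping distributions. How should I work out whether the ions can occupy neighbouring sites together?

Go ahead with standard two-dimensional WHAM. Backbone binding sites need extra treatment when an attached side chain hops slowly between rotamers and alters the coordination, leaving short windows unequilibrated. Alanine carries only a methyl group, whose three staggered orientations are equivalent, so your tube has no distinct side-chain rotamers to map separately.

Combine all your windows and look for a minimum with the ions at adjacent sites. Measure its depth against the separated arrangement, bootstrap over independent time blocks for errors, and make sure early and late data agree.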